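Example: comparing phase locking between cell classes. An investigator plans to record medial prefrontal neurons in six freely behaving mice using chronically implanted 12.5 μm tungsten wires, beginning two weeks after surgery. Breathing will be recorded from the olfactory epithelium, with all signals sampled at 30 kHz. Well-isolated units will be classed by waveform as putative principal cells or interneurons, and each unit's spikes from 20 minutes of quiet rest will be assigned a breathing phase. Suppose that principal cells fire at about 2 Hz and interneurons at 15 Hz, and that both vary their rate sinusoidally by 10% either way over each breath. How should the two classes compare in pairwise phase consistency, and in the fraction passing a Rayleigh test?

Let's write the rate as proportional to 1 + 0.1 cos(phase). That gives a mean resultant length of 0.05 at any firing rate. Pairwise phase consistency estimates its square without spike-count bias, whereas Rayleigh power grows with count. We collect about 2,400 spikes per principal cell and 18,000 per interneuron.

If we were misled despite good isolation, breathing-related movement could be responsible, by stimulating cells or pushing spikes below threshold. But it would need to change counts by roughly 20% from peak to trough. With fine wires settled for two weeks, a closed skull and spikes well above threshold, that is unlikely. We can check by plotting spike amplitude against phase.

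So we expect the same pairwise phase consistency in both classes, about 0.0025, with more scatter among principal cells. Spike count times squared resultant length is 6 for principal cells and 45 for interneurons, against a Rayleigh threshold near 3 at p = 0.05. Assuming roughly independent spikes, about 85 to 90% of principal cells and essentially all interneurons should pass. That modest gap reflects spike count despite equal locking strength, and it widens at stricter thresholds.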